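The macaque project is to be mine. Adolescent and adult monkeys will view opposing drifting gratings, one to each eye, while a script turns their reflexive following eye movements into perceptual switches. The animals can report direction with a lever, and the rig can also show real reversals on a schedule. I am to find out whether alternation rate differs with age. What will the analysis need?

I need to know whether the script's rates equal the reference rates, and a correlation won't tell me. In young adult humans watching moving dots, at least one such detector correlates well yet inflates low rates and deflates high ones. Nobody should assume that carries over to monkeys and gratings, so I'll test it here.

Both age groups get lever-report blocks and scheduled reversals, ranging from slow to fast. I'll count only changes from one exclusive direction to the other. Then I'll plot script rate against each reference, by age, with y = x drawn in. I'll also pair up individual events, using our own lags and allowing for coincidences, and compare hits, false detections, blinks and lost tracking.

Points along y = x would show no sign of compression. Flattening against the lever alone might just be sloppy reporting. If both ages share a shallow slope and the same offset against each reference, I'll present the raw age gap as probably too small. If their errors differ, it could be wrong in either direction, and I'll claim no age effect until another measure supports it.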